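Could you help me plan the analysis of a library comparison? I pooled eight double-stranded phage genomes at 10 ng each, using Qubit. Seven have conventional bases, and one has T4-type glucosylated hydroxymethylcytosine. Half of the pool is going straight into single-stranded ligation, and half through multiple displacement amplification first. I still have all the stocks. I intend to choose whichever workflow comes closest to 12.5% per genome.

Change that target first, or you may penalize a library for reporting your pool correctly. Qubit probably gave about a third of the true concentration for your modified stock.

1. Clean an aliquot of each stock thoroughly, since RNA and free nucleotides raise absorbance, and measure it by both absorbance and Qubit.
2. Divide each absorbance-to-Qubit ratio by the typical ratio of the seven conventional stocks. Call the result k. Until you have measurements, use 3 for the modified genome and 1 elsewhere.
3. Calculate each expected share as k times Qubit mass, divided by the sum of those products. The defaults give 30% for the modified phage and 10% for each of the rest.
4. Score both workflows against those figures.

Expect ligation to land reasonably near them, with the modified genome at twice its nominal share or more. Expect displacement amplification to lose nearly all of it, which makes ligation the better choice.

The default comes mostly from one phage with little replication, and some ligation penalty may remain. To check, sequence absorbance-balanced pools containing either your modified genome or a less modified counterpart, applying no correction.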